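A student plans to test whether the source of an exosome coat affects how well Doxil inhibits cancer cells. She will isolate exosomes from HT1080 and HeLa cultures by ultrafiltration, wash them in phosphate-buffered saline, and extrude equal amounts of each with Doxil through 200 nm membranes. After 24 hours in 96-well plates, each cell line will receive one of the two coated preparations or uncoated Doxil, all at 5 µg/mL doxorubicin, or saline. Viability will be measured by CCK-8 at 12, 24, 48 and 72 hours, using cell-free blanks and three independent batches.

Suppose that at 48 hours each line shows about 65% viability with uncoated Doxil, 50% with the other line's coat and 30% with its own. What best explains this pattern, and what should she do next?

Let's imagine we conclude that matching coats deliver drug better, and turn out to be wrong. What could saline and cell-free blanks have missed?

The coat itself might be toxic, since we have no drug-free exosome wells. But each preparation gives 30% viability on its own line and 50% on the other. General toxicity, or one harsher preparation, cannot produce that reversal. Each coat would need to selectively remove a further 40% of its own producer cells' signal, which is unlikely for washed vesicles those cells normally live among.

Extrusion might also release doxorubicin, and free drug acts faster than intact Doxil. That could plausibly explain some of the drop from 65% to 50%. However, a leakier preparation would be more potent on both lines, so again we don't get the reversal.

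Our best explanation is therefore homotypic targeting: each line binds or takes up its own coat more effectively and receives more drug. Next, she should measure cell-associated doxorubicin at early times across the same combinations, expecting the matched coat to be highest, and run dose-response curves to size the advantage. Drug-free extruded coats and a free-drug measurement can go alongside as confirmation.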